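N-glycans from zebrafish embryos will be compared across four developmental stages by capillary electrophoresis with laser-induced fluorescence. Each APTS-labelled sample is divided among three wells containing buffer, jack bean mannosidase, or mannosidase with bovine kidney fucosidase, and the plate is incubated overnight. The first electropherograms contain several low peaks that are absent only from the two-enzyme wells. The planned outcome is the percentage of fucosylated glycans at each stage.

The fucosidase comes from kidney tissue and shares a long incubation with mannosidase. Such preparations can hold up to around 0.2% β-N-acetylglucosaminidase. Once that activity removes a protective GlcNAc, mannosidase can degrade a glycan that never carried fucose. This happens in the well, whichever instrument follows, so scoring every missing peak as fucosylated could inflate our outcome.

We will add a glucosaminidase-only well and a fucosidase-only well for each stage. Peaks that resist mannosidase wholly or partly and move with glucosaminidase will be classed as GlcNAc-terminated. Products will be identified against APTS standards, since HILIC values for 2-AB do not transfer.

A disputed peak will enter the numerator only when mass spectrometry supports a composition containing fucose (146.06 Da, against 203.08 Da for GlcNAc). Areas will come from the buffer wells, and unresolved peaks will be listed separately.

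The contaminant's role has not been demonstrated directly, so each plate will include a fucose-free, GlcNAc-capped standard at matched amount, dose and time. If fucosidase uncaps it, we will repeat with recombinant enzyme.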